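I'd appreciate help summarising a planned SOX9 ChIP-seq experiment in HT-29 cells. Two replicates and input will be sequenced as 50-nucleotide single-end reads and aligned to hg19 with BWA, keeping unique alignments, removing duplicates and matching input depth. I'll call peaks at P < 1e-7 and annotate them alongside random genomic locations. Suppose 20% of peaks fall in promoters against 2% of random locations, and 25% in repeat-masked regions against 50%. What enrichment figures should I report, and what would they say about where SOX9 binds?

The observed-to-random ratios are 20/2 = 10 for promoters and 25/50 = 0.5 for repeats. The question is how much of each arises because peaks require uniquely aligned reads, whereas random locations can fall anywhere.

Repeat-masked does not mean unmappable. Most human repeats are old and diverged enough for 50-nucleotide reads to be placed uniquely, with losses concentrated in young elements and satellites. As a rough estimate, 10–20% of the assembled genome is unmappable at this length. Assigning all of that to repeats lowers their expected share from 50% to between 40/90 and 30/80, or about 44–38%. The repeat ratio then becomes roughly 0.55–0.7. For mapping alone to produce 25%, two-thirds of repeat sequence would have to be invisible, compared with the estimated 20–40%. Mapping therefore exaggerates the depletion but is unlikely to create it. The same correction raises the promoter expectation only to about 2.2–2.5%, leaving eight- to ninefold enrichment.

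The two figures are also partly linked, because promoters are relatively poor in repeats. Even if no promoter peak lay in a repeat, however, the remaining peaks would be 25/80, or 31%, repeat-associated. That is still below the corrected expectation, though modestly, and a general preference for accessible regulatory DNA could explain it.

The figures to report are tenfold enrichment in promoters and 0.5-fold representation, or twofold depletion, in repeats, both relative to random genomic locations. Drawing the random set from mappable sequence would refine them, probably to about ninefold and 0.6-fold. They show that detected SOX9 sites strongly favour promoters, although 80% lie elsewhere, and are under-represented in repeats. They do not show that SOX9 actively avoids repeats, and binding within unmappable copies remains unmeasured.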